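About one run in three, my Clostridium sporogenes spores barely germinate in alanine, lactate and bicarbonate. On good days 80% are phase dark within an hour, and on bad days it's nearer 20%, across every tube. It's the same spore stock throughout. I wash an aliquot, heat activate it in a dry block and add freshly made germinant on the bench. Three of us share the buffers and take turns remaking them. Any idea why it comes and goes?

My best bet is buffer pH, which could vary with who made it and how long the bicarbonate has stood. Bicarbonate loses CO2 and turns alkaline. Check bad days against buffer batches, measure the complete germinant's pH, and standardise on 100 mM phosphate near pH 7, adding fresh bicarbonate last and capping the tubes.

Next is uneven heat activation, since dry blocks depend on tube fit. Use a water bath, typically 80°C for 10 to 15 minutes. Bench temperature also wanders, so germinate at a fixed 30 or 37°C.

To separate these, split one washed aliquot between block and bath, then test each in current and freshly made, pH checked buffer. If bad days persist, try degassed buffer in an anaerobic chamber, since oxygen exposure may be contributing.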